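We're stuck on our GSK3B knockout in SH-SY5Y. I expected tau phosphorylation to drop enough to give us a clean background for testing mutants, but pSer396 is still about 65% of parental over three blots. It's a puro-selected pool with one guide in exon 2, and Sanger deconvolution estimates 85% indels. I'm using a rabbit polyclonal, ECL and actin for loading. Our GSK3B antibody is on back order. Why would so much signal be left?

Most likely GSK3A is covering for GSK3B, so 65% is plausible even with a complete knockout. Treat parental and knockout cells with 3 to 10 µM CHIR99021, which inhibits both, for four hours.

1. If the signal collapses, it comes from GSK3A or leftover GSK3B. Your 85% can include in-frame indels, so check the frameshift fraction and borrow a pan-GSK3 antibody. For a cleaner background, knock down GSK3A in a verified knockout clone.
2. If it persists while beta-catenin rises, suspect other kinases, such as CDK5, or antibody cross-reactivity. Signal surviving lambda phosphatase isn't phospho-specific, in which case try a monoclonal such as PHF13.

Normalize to total tau and run a dilution series, since ECL and actin can distort differences. If the window stays small, cotransfect tau with your mutants and compare against kinase-dead K85A.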